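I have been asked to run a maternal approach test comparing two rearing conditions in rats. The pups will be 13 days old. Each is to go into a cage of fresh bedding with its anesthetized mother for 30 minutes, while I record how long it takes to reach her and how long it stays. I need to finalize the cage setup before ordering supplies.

These are rat pups, and they get a full 30 minutes. That version of the test works without soiled bedding. I would mix in home-cage bedding for 13-day-old C57BL/6J mice in five-minute trials, where experience is that most freeze on a clean floor. I can't credit the contrast to species alone, since the procedures differ too, but my setup doesn't depend on the explanation. I'll keep the fresh bedding and the full trial length, keep the animals warm, clean between pups, and score approach as planned.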